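Tests that rely on the same fallible step can be unanimous and wrong.

Cell biologists time protein export by releasing a fluorescent cargo from a tether. In long-starved cells, this can show a delay that other assays don't, possibly because the release is slow. More cargoes on that tether cannot settle the matter.

Microbiologists judge a yeast's response to a killer strain by cleared zones, death stains and colony counts. All three can be negative while the cells respond by elongating, since each detects only inhibition or death. It takes a microscope to see the changed shape.

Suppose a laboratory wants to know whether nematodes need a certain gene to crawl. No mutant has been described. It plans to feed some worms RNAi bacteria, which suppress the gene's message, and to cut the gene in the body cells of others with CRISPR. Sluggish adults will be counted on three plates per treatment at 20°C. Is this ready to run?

The two arms converge on one measurement, so their errors need not look different. Unlike the tether, the weak point comes at the end, as in the yeast tests, and swapping reagents won't remove it. Almost any sick worm may slow down, making an unneeded gene seem vital.

For worms this is a suspicion to check. In fruit flies, the two methods can both immobilise adults although flies born without a working copy move normally. The plan therefore needs such inherited null mutants, made twice independently and scored at 20°C, before any requirement is claimed. If they crawl well, treat them and ordinary worms with each reagent. Mutants protected by compensating genes should be spared, while mutants that still slow down expose an artifact.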